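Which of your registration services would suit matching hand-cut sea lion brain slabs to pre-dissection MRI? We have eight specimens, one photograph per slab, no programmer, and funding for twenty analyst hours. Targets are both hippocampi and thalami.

The best fit is analyst-run, landmark-based registration of just the slabs containing hippocampus or thalamus. Ask for that scope in the quote, as the service name and price would need confirming. It requires no programming from you and avoids automated tools that assume human anatomy.

The analyst would find each slab's position and tilt in its own MRI, since hand cuts are rarely parallel, then align the photograph using about 8 to 12 landmarks. Gentle warping would be added only where an affine fit leaves a clear mismatch, adjusting depth and in-plane position together because a cut face can be curved in the MRI. The hemispheres may also slide front to back during cutting, so check in the pilot whether landmark depths jump at the midline. If so, the analyst can fit each side separately and blend the transforms to avoid a seam between the thalami.

Assuming four or five relevant slabs per brain, I'd budget:

- Three hours would cover checking the files and piloting one typical specimen.
- Twelve hours would go to the other seven.
- Three hours would cover accuracy checks on independent landmarks and corrections.
- Two hours would provide overlays, saved transforms and a methods paragraph.

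That is tight, so agree to review progress after the pilot. Errors of roughly 2 to 3 mm are a reasonable planning assumption, enough to locate samples within the hippocampus or thalamus, but not to assign subfields or small nuclei reliably. Thick MRI slices or scans taken in life may make this worse.

If the pilot overruns, have the analyst set the MRI planes and teach someone in your group to finish the landmarks in 3D Slicer, which is free. Full 3D reconstruction is worthwhile for whole-brain mapping, but would probably exceed your hours. If you only need volumes to compare with pathology scores, spend the time on MRI segmentation instead.

For the pilot, send the highest resolution MRI as DICOM or NIfTI, plus all the original photographs, including slabs outside the targets. Include slab order, thickness, which face is shown and any scale reference. Confirm left and right from your dissection records, particularly if these are domoic acid cases, because hippocampal damage can be unilateral and a mirrored photograph can still align convincingly.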